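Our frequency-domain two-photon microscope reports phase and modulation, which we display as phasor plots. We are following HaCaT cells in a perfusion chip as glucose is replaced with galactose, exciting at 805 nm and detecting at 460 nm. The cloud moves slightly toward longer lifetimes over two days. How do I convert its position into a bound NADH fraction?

You are exciting keratinocytes at 805 nm, where keratin can dominate the blue channel. Its lifetime, around 1.5 ns, pulls a phasor toward apparently bound NADH just as it inflates a fitted slow amplitude, and mitochondrial gating will not reliably exclude it. Repeat the run at 720–750 nm, below the steep increase that begins near 780 nm. Step the laser from 725 to 810 nm on HaCaT and keratin-free cells, since drift toward 1.5 ns in HaCaT alone implicates keratin. Immunoblot for keratin in both media and, if possible, silence keratin 14. Even then, quote only an apparent fraction.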